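When is it fair to say that a reaction doesn't work? Bulky molecules ground together with copper mesh can give little product in three hours. Ascorbate helps, possibly by supplying active copper, but even then a good yield takes six to eight. Stop the clock early on any slow process, and you will understate what it can do.

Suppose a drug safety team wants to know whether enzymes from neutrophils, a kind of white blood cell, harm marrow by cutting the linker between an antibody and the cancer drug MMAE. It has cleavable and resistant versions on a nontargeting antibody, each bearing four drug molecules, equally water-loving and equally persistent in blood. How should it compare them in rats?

The customary blood count, within a week of one dose, is toxicology's three-hour grind, and marrow damage is the product. Stopping there could make cleavage look harmless. The cases share no chemistry, however, and here keeping the mill running means continuing to dose.

Limited evidence suggests that early damage reflects how water-repelling a linker is, while damage from cleavage adds up gradually. The team should therefore give each version at 10 mg/kg intravenously on days 1, 8, 15 and 22, with vehicle controls. It should compare neutrophils and young red cells on days 22 and 29, then examine the marrow itself on that final day.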